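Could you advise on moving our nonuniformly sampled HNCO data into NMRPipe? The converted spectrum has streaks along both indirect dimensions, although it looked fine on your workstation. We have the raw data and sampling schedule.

Most likely the data were Fourier transformed without reconstruction. The unsampled points then produce streaks in both indirect dimensions, whereas spectrometer software often reconstructs automatically.

Assuming Bruker data, put ser, the parameter files and nuslist together, and run bruker -nus. The script should use nusExpand.tcl to sort the FIDs onto the full grid and create a mask. Check that the sizes describe that full grid and that the quadrature modes match the pulse program, usually States-TPPI for carbon and often echo-antiecho (Rance-Kay) for nitrogen.

Process and phase the proton dimension, extract about 6 to 11 ppm to exclude water, then reconstruct with SMILE or ist3D.com. Determine the indirect phases from a quick ordinary transform beforehand, because reconstruction needs them to be right. Leave linear prediction off.

If streaks survive, suspect the schedule. Its line count should equal the number of recorded FIDs divided by four, so trim it if the run stopped early. Keep it in acquisition order, check whether indices start at zero or one, and try swapping the columns. In the ordinary transform, a correct schedule puts strong peaks at their HSQC positions, while a wrong one scrambles them. Mirrored or half-spectrum-shifted peaks instead need the -neg or -alt transform option.

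As a fallback, export the good workstation spectrum, since TopSpin processed files can be read directly in CCPN or POKY.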